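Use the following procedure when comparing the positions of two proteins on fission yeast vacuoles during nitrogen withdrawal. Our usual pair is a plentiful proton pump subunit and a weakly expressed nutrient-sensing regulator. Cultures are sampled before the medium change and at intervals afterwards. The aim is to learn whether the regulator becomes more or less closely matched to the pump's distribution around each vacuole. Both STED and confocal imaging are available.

1. Put Halo on the pump subunit and image it by STED with silicon rhodamine. The outline needs dense labelling, which Halo generally provides better than SNAP.
2. Put GFP on the regulator and image it confocally before STED, then check registration. This is the decisive choice. STED would reduce a scarce protein to randomly detected dots, lowering r and letting abundance changes imitate changes in colocalisation.
3. Pilot the time point with the weakest expression, because the evidence for GFP is only observed signal quality. Confirm location by STED in a separate regulator-Halo strain.
4. Calculate Pearson's r along each STED contour. Report it with regulator intensity and circularly shifted controls, which show what chance produces.
5. Compare mean regulator intensity at vacuole contacts and on exposed membrane, because one coefficient hides redistribution and adjacent membranes can inflate it.
6. Match culture age and vacuole size. Resolution is about 250 nm, so near-zero values from smaller or dim vacuoles do not demonstrate independence.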